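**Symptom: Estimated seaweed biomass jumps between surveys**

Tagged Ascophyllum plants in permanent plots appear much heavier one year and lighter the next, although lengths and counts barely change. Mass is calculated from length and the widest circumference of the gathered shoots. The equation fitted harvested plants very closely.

Most people first refit the equation, but that cannot correct a distorted field reading. Look inside the canopy for mussels, which add girth in settlement years. Do not pull them out, because shoots bound by their threads break. Wherever they can settle, switch to circumference 2–3 cm above the holdfast. Recalibrate on plants harvested outside the plots, regressing ln(cleaned mass) on ln(length × basal circumference). The fit will be looser, but the measurement can be repeated annually. The inflation remains unquantified, so check whether your jumps coincide with fouling.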